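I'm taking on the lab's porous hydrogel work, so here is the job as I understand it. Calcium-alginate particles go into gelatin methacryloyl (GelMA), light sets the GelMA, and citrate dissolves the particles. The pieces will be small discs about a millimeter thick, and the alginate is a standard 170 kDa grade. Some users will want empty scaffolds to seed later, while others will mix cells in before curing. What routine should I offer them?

I can't take my timing from loose particles. They dissolve within 20 minutes, while small GelMA discs keep some 170 kDa alginate through two days of citrate. Heat-shortened alginate, around 16 kDa, clears from those discs in 48 hours by fluorescence.

Since this differs among labs, I'll cast real-size discs with fluorescein-labeled stock and alginate-free blanks. I need a clear brightness gap at the start. Then I'll give both 48 hours in 55 mM citrate in phosphate-buffered saline at 37 °C and reimage the centers without touching the settings. If the gap closes, the stock stays.

If not, I'll stir covered 20 mg/mL aqueous alginate at 80 °C for three days, dialyze against water at 3.5 kDa, freeze-dry, label and retest. If only that clears, I'll switch. If both fail, I'll test thinner discs or longer soaks before abandoning alginate.

Embedded cells need a different routine, and their citrate limit is unsettled. Shortened alginate with a 20-minute leach is workable, so I'll offer that and tell those users that residue remains.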